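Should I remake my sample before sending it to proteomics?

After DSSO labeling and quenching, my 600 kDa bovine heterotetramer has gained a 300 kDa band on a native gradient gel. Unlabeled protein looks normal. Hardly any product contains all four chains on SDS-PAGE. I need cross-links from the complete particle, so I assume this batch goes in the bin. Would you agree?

Not yet. DSSO-treated complexes can split inside a native gel while staying whole in solution, though how often is unknown. Run labeled and unlabeled protein at similar concentrations through a size-exclusion column in physiological buffer, using a resin that resolves 300, 600 and 1,200 kDa. Digest whatever elutes cleanly at the unlabeled tetramer's position, and bin the batch only if too little does. Scarce four-chain product doesn't establish a failed reaction either, because a small or lysine-free interface may give DSSO nothing to bridge.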